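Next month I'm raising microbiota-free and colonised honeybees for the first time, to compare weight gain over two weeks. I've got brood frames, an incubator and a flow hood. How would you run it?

I'd let pupae emerge in sterile conditions, then colonise half. In the hood, lift dark-eyed, pale-bodied pupae out with sterile forceps and keep them in sterile boxes at 34 to 35°C and about 75% humidity. Bees that chew out of the comb pick up gut bacteria. Pull about 50% extra and allow several days for emergence.

Use three or more colonies, each with at least two cages of 15 to 20 bees per treatment, since cages are your replicates. By about day 8, some bees turn forager-like and lighter, and their uneven share among cages can mimic or hide a treatment effect. Paint-mark and weigh the bees, randomise them into equal groups, and keep them at about 32°C with filter-sterilised 50% sucrose and gamma-irradiated pollen, which they need for normal weight gain.

For colonisation, homogenise fresh nurse hindguts in about 1 ml PBS each, mix 1:1 with syrup, and feed each bee 5 µl, adding some to the pollen. Give controls sterile PBS and syrup. Cultured strains are better if you need a reproducible, virus-free inoculum.

Weigh at the same hour on days 3, 7, 10 and 14, handling microbiota-free cages first and recording deaths. Finally, weigh gut and carcass separately, because caged bees retain faeces that can pass for growth. Check several guts per cage by 16S qPCR to confirm their status. Score hypopharyngeal glands blind (shrunken suggests forager-like), and freeze carcasses unwashed at −80°C to confirm by cuticular hydrocarbons. Analyse weight with and without this state as a covariate, since adjusting would remove any real effect acting through maturation.

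Practise on a spare frame now, as bruised pupae are the usual first-time loss.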